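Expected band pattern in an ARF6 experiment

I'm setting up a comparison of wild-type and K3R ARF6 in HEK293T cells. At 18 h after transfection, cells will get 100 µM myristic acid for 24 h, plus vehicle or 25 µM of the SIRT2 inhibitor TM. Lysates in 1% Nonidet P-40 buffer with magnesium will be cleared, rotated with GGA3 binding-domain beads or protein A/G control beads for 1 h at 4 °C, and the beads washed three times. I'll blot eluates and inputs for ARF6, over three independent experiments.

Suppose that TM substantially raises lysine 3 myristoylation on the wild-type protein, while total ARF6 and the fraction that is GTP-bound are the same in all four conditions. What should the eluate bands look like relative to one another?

The GGA3 binding domain captures ARF6 by recognising its switch regions in the GTP-bound conformation, so each eluate band reflects total ARF6 multiplied by the active fraction. Could a myristoyl group on lysine 3 alter capture? It would need to obstruct that interface or keep ARF6 out of the cleared lysate. However, lysine 3 lies on the N-terminal helix, outside the binding surface, and 1% Nonidet P-40 should solubilise the acylated protein, so neither is likely.

All four GGA3 eluates should therefore show bands of about equal intensity, for wild-type and K3R, with or without TM. Inputs should also match, and the protein A/G eluates should show little or no ARF6.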